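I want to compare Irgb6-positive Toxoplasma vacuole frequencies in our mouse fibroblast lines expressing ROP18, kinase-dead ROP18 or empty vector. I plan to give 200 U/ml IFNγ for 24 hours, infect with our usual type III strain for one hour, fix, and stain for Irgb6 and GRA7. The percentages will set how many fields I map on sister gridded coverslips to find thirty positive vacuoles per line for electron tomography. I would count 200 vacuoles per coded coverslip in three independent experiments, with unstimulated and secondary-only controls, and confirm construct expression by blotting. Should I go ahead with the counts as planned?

Positive vacuoles will probably be scarcest in the active ROP18 line, so that line sets the mapping effort. Three experiments give me 600 vacuoles per line at a minimum. At 10% positive, I would see about sixty and need to survey roughly 300 vacuoles to find thirty. At 2%, I would see about twelve and need around 1,500. That second estimate would be loose, but it would still warn me of the workload before I commit to tomography.

Could something other than ROP18 restrict coating? A very heavy infection might spread each cell's Irgb6 across many vacuoles, while a very light one would leave most fields empty. I have no reason to expect either from our usual infection, and sister coverslips will share the same conditions. A day in 200 U/ml IFNγ should supply ample Irgb6. One hour should also allow substantial loading, whereas a much longer infection would risk losing coated vacuoles to destruction.

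The type III strain contributes very little ROP18 of its own, so it should not mask the construct. Host-expressed kinase might be insufficient or unevenly expressed, and a blot won't reveal variation between cells. That could weaken the difference between lines, but the measured frequency would still describe the population I have to search. Kinase-dead protein might compete for binding sites on the vacuole, which comparison with empty vector should reveal. GRA7 identifies vacuoles independently of Irgb6, and coding, unstimulated cells and secondary-only staining cover the likely scoring errors.

I'm fairly confident these counts will answer the question I need them for, so I'll proceed unchanged and use each line's frequency to set how many fields I map.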